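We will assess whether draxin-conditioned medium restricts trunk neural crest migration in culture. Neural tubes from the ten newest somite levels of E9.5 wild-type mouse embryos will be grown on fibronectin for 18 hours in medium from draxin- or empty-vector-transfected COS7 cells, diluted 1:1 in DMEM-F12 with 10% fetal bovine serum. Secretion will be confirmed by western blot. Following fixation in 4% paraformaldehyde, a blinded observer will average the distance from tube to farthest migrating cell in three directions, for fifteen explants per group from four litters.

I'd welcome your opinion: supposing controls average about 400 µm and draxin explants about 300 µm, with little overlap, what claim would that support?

When a trunk neural tube from this level of an E9.5 embryo is placed on fibronectin, neural crest cells leave its dorsal side and spread outwards as a halo. The distance to the halo's edge reflects how far they have advanced.

Could the farthest cells be something else, such as adhering somite cells? To explain the result, these would have to lead the outgrowth consistently across explants. Crest cells are the dominant, highly motile population leaving an isolated tube in the first 18 hours, while neuroepithelium stays close as a sheet. Occasional stray cells would occur in both groups and are unlikely to create a clear 100 µm separation across fifteen explants each.

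The result would support the claim that draxin-conditioned medium restricts trunk neural crest migration in culture, reducing outgrowth distance by about 25% over 18 hours. The empty-vector medium controls for ordinary COS7 secretions, the western blot confirms that draxin is present, and blinded measurement across four litters makes the comparison sound.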